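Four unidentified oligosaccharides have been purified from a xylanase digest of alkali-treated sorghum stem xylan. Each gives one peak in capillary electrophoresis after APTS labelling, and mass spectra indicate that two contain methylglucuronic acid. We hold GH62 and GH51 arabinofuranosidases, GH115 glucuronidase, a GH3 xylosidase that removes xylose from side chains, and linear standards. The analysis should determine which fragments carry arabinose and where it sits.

Digest every fragment with GH62 and GH51 in separate tubes, and interpret the pair together. GH62 alone could give false negatives, because arabinose or methylglucuronic acid on the next xylose can block it through a long incubation at high dose. GH51 can still act at those sites.

Evidence for this is limited and varies between groups, so begin by testing both enzymes on known isolated and adjacent substitutions. Keep the isolated substrate in every run as an activity control.

For each candidate arrangement, predict the outcome from linkage, capping and neighbours. Score movement against the undigested peak, since mobility does not give sugar count. Provisionally assign isolated arabinose where both enzymes act, and crowded arabinose where only GH51 does. Where neither acts, use GH3 to look for a cap, allowing that it too might be hindered.

Treat the acidic pair with GH115 after GH51, as neighbouring arabinose can also obstruct acid removal. Match fully debranched products to linear standards, then settle positions and linkages by tandem mass spectrometry or NMR.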